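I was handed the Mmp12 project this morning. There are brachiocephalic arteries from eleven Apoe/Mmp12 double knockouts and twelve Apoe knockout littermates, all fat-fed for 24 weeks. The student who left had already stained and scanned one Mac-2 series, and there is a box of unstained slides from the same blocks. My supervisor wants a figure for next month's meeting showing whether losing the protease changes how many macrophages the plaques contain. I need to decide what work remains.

These scans come from an antibody binding galectin-3, so I see a macrophage only if it carries that protein. Many in plaques this old will not. The visible share also moves: statins and cholesterol withdrawal raise it, and so can deleting MMP12, which cleaves galectin-3. My double knockouts could have fewer macrophages and still stain as strongly as their littermates.

So I need that box. I will stain three to five sections per mouse for CD68, galectin-3 and nuclei, and count across whole plaques. CD68 gives me the main panel. A second panel will show f, each mouse's double-positive count divided by its CD68-positive count.

As a rough cross-check, the knockout-to-control Mac-2 ratio times f(control)/f(knockout) should land near my CD68 ratio. I cannot take f from the literature, where the evidence is limited and antibodies and thresholds differ.

I will also look for actin overlap, because smooth muscle cells can turn on CD68. If the staining isn't ready in time, my axis will read "Mac-2-positive area", and I will say that the total remains unknown.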